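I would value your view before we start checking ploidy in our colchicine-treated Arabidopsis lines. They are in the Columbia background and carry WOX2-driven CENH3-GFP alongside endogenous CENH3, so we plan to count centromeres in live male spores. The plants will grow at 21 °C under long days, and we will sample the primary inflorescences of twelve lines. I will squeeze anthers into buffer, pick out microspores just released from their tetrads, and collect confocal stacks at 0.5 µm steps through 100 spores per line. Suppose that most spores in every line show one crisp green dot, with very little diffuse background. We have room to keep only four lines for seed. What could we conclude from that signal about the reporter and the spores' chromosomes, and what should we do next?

A normal Arabidopsis microspore has five chromosomes, and one from a tetraploid has ten. A working centromere reporter should therefore give about five or ten dots, with occasional overlaps.

One dot cannot reasonably mean one chromosome. Colchicine can cause doubling and some aneuploidy, but it would not leave most spores in twelve lines with the same drastic loss. Poor sectioning is also unlikely, because 0.5 µm steps should separate at least some normally dispersed centromeres.

Could all the centromeres be clustered? That would produce one crisp focus, but Arabidopsis centromeres usually occupy separate chromocentres, so it would need independent evidence. Clustering would also conceal their number.

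Could the dot be something other than centromeres? Tagged CENH3 competes with the endogenous protein and can load poorly in reproductive cells, so an aggregate or another local deposit is possible. Low background does not exclude this, since unincorporated protein may be degraded. Newly released spores might also have too little reporter for proper labelling, leaving an autofluorescent body as the brightest object. Consistency across lines cannot settle the matter, because they share the construct and sampling stage.

The signal therefore establishes neither correct centromere targeting nor chromosome number. That conclusion is firm, although the cause remains uncertain, and the dots should not decide which lines survive.

The next step is to pause the 100-spore counts and examine DAPI-stained meiotic spreads from the inflorescences intended for seed, since treated plants can be chimeric and leaves may mislead. Five chromosomes per meiotic product would indicate a diploid and about ten a tetraploid, and those counts should determine the four lines kept. Before further use, the reporter should be checked against DAPI in young and older spores from untreated diploids, with nontransgenic Columbia alongside. A single dot in the untreated plants, the likelier result, would show that the pattern is unrelated to colchicine.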